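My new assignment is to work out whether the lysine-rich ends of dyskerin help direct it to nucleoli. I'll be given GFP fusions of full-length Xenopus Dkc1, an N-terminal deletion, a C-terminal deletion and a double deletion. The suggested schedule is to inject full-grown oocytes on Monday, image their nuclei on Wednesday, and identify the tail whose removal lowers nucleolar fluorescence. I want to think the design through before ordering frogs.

A deletion can only lose enrichment that the full-length protein has. That is the trouble with this schedule: going by bench experience, full-length tagged Dkc1 gets into the nucleus of a full-grown oocyte but does not detectably gather in its nucleoli. If all four constructs looked diffuse, I would have learned nothing about nucleolar targeting by the tails, nor would I have shown that dyskerin lives elsewhere.

Borrowing Gar1 or Nhp2 as a control wouldn't help, since they accumulate in oocytes even though Dkc1 doesn't. I need embryos, where I can expect the intact fusion to label nucleoli.

I'll inject at the one- or two-cell stage, beginning in the 100–500 pg range, with matched doses and a fibrillarin marker. After gastrulation, I'll measure nucleolar signal relative to nucleoplasm, using full-length Dkc1 in siblings as the reference. I'll also record nuclear signal relative to cytoplasm, so that I don't confuse poor import with poor nucleolar targeting. I'll order frogs for fertilizations and run the whole deletion series in embryos.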